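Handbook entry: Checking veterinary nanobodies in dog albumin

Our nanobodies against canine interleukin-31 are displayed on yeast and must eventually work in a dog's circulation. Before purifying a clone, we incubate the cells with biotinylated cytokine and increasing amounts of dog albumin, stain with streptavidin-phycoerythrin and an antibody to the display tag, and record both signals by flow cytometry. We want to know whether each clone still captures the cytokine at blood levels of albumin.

The usual practice is to subtract a non-binder and pass any flat curve. However, concentrated albumin can brighten target binders while non-binders stay dark, so a flat curve may conceal competition.

1. Display an unrelated interleukin-31 binder that does not bind albumin. This reference matters most, because only cells that capture target reveal the boost.
2. Take it and every candidate through the entire series, from zero to 600 µM albumin at fixed cytokine. Include several high concentrations, where the rise may appear.
3. Include the parental scaffold and an irrelevant binder to detect nonspecific staining. Confirm that the tag does not bind albumin, which would confound the comparison.
4. Subtract background and divide by display level to allow for expression. Divide each value by its albumin-free counterpart to obtain R.
5. Calculate Q = R(candidate)/R(reference). Values near one indicate similar tolerance, while declining values suggest competition.
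6. Match target occupancy where possible and try a second reference, because Q is unvalidated and assumes equal proportional boosts.

Evidence for the rise is thin and comes from staphylococcal display, so let your reference establish the baseline in yeast.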